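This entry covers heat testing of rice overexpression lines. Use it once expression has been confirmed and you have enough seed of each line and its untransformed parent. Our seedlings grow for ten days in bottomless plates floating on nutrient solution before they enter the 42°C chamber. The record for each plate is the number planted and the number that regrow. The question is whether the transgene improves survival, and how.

1. Book two humidity conditions for every line, 65% and as near 100% as possible. This matters more than any other choice. Floating seedlings can die of shoot dehydration when days of heat drive transpiration above uptake. Expect moist air to spare more of them, although they cool themselves less. One condition alone cannot distinguish water saving from other protection.

2. Record the vapor pressure deficit, because equal relative humidity does not mean equal drying. Use 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C. At 65%, it is 1.3 kPa at 28°C and 2.9 kPa at 42°C.

3. Try three-day and four-day treatments first. Plates that are entirely dead or entirely healthy conceal differences.

4. Allow about 50 seedlings per line per condition in each of three independent runs. Refill daily so that roots stay covered, and allow about ten days of recovery so that regrowth is clear.

5. Harvest leaves from separate plates through at least hour 36, as lines may not diverge before hour 24. Take fresh weight (F), weight after overnight soaking (S) and dry weight (D). Relative water content is 100 × (F − D)/(S − D). Measure stomatal conductance and density to trace the cause of any difference.

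6. Log leaf and solution temperatures. When the 65% plants are no warmer, yet are drier and die more often, water loss is the likely cause.

7. Report each line's advantage over the parent at both humidities. Shrinkage in moist air indicates a contribution from water retention. For any remainder, examine other defenses, including heat shock protein induction during the first half hour.

8. Confine conclusions to seedlings under sustained heat. The supporting evidence covers one sensitive japonica background and lacks leaf temperatures, so rely on your own measurements. Cooling may matter more in brief shocks, at flowering or outdoors.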